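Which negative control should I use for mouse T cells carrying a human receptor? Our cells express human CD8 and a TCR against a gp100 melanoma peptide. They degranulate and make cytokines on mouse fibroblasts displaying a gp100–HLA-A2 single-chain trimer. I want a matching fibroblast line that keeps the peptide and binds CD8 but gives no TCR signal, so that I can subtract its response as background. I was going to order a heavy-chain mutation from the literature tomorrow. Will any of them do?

A hastily chosen mutant could have you subtracting real antigen recognition as background. Hotspots mapped with other peptides transfer unreliably, and T cells respond even to weakened ligands. The familiar K66A can leave residual activation, and it can lower surface expression despite the tethered peptide.

Order V152E, numbered from the start of the mature heavy chain. This α2-helix change can abolish recognition where other helix substitutions fail. Its support extends to only two specificities in CHO cells, so check it in your fibroblasts.

1. Transfect the mutant gp100 trimer, with wild type in parallel, and coculture with T cells for about three hours.
2. Require CD107a, IFN-γ and TNF all to fall to the levels seen with untransfected fibroblasts.
3. Repeat with stable clones whose HLA-A2 staining is high and matches wild type.
4. Put V152E in a nonstimulatory trimer and coexpress it with a little wild-type gp100 trimer. An enhanced response indicates that CD8 function survives.

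Once the line passes these checks, you can use it for your subtraction.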